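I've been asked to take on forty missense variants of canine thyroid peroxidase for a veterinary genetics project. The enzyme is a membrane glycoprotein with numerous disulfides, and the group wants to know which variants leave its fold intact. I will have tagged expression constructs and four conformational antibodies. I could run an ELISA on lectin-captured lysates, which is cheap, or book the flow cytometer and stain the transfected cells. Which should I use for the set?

I'm tempted by the plates, but "fold intact" goes beyond what one preparation can tell me. With hepatitis C E1E2, also a disulfide-rich membrane glycoprotein, alanine mutants can pass lectin-capture ELISA and look globally misfolded in fixed, permeabilized cells. Capture might alter how epitopes are presented, or a nearly saturated ELISA might mask partial losses, but neither explanation is established. I can't assume a gap of the same size or direction for a dog enzyme. Nor can I simply pick cytometry, which hasn't been shown to measure folding better.

So I'll begin with ELISA and test whether its passes hold up in cells.

First, I'll titrate all four antibodies against wild type to find their linear ranges in each format. On the cytometer I'll try 0.33–2.0 μg/ml and require more than fivefold signal over background.

Second, I'll select about ten variants that pass ELISA, with buried and conserved positions among them. This is the step I mustn't skip, since these are the variants the geneticists might dismiss on my word.

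Third, I'll split replicate transfections, carrying wild-type, mock and misfolded controls and using the tag to follow expression. One portion goes to ELISA at standard and linear-range dilutions. The other gets 4% paraformaldehyde, 0.1% saponin and the same antibodies.

Fourth, I'll subtract mock and express everything as a percentage of wild type. All four antibodies below 50% means possible global misfolding in that format. My table will name the assay beside each call, and will note that passing both doesn't establish enzyme activity.

If the calls coincide, I'll stay with ELISA and spot-check the variants that matter most. If dilution brings them together, I'll use the diluted ELISA. If they stay apart, I'll run the affected region's variants both ways, record conflicts as format-dependent and call none of those tolerated without a stability or peroxidase activity assay.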